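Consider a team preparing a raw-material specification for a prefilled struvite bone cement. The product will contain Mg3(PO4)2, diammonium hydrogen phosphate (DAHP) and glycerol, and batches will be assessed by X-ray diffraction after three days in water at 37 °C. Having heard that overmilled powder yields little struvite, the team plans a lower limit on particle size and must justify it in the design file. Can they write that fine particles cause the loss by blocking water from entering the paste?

They can offer that only as one possibility. What they can assert is the effect itself. In this type of paste, reducing the median size from 13 µm to 3.5 µm removes about nine tenths of the three-day struvite, roughly triples dittmarite and leaves no less starting powder. Injection force more than doubles.

A suitable justification would read: "Fine milling favours dittmarite over struvite. Dittmarite, the less hydrated phase, is likely to arise from insufficient water during setting. Fines may restrict water entry, or extended milling may produce a more reactive powder that favours dittmarite even where water is plentiful."

A conventional specification with only a maximum size would admit the powder that gives the least struvite. A sound one takes four steps.

First, specify a median near 13 µm together with the milling route. One route is to dry-mill 125 g, sieved to 355 µm or less, for 1 h in a planetary mill with four 25 mm zirconia balls.

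Second, fix a reference paste of 6 g of this powder, 1.5 g of DAHP (median 67 µm) and 3.2 g of glycerol. Acceptance limits should allow for some dittmarite and about two fifths residual powder.

Third, if the product's proportions or dimensions differ from the reference, set coarse and fine versions at the intended thickness for three days and compare their diffraction patterns.

Fourth, measure injection force in the final syringe at the end of the proposed shelf life. Replacing a quarter of the powder with fines costs some struvite and cuts fresh force to about a third, but a month's storage raises it four- to fivefold. Predrying the ingredients might limit that rise. A narrower barrel with a wider outlet does lower force.

The team should keep its lower size limit and justify it by the loss of struvite.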